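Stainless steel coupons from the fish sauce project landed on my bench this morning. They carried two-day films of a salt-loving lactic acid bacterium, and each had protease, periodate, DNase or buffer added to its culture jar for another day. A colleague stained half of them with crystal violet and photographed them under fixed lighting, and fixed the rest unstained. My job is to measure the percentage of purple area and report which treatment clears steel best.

Using a camera doesn't free me from the dye. A pixel turns purple through a combination of how much film is there and how much stain that film holds. After protease or periodate, cells might loosen and spread while staying on the steel, giving a broader, darker patch. Area alone would make that look like fresh growth.

I'll use one threshold throughout, record intensity as well as area, and keep every value that exceeds its control. Each measure gets its sterile-coupon background subtracted and is then divided by the similarly corrected buffer value. I need to prepare those blanks and ask whether the buffers included any detergent in the stocks.

The unstained coupons matter most, because loosening is only a hypothesis. I'll measure confocal biovolume on them. Extra purple without extra volume suggests altered staining, whereas extra volume suggests growth or better survival of rinsing.

Should DNase alone shrink the patches, I won't suspect swapped labels merely because the jars were briny. It can work there, and DNA may be what anchors a film this old.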